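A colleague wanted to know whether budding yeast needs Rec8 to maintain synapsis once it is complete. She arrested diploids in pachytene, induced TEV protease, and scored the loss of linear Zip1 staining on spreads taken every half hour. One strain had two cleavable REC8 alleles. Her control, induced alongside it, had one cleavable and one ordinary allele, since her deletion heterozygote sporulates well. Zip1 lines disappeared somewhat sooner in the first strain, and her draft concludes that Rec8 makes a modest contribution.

Repeat the time course against a strain with two cleavable alleles and no protease gene before calling the contribution modest. Add inducer to that culture too.

The present control undergoes Rec8 cleavage itself. Both versions of the protein can enter its chromosome axes, so induction cuts subunits that are already in service. Good sporulation of the deletion heterozygote shows only that one allele suffices when nothing gets cut. She may be comparing full damage with partial damage, which could make the effect look about half its true size.

The cleavable/+ strain belongs among the experimental groups, paired with a protease-free version of itself. Protease expression in a strain with only ordinary Rec8 will cover toxicity, while the uninduced deletion heterozygote covers dosage. Every culture should show normal synapsis at time zero.

Laboratories disagree about how general this behavior is, so she should check whether her heterozygote really loses Zip1 early. If it does, that need not mean the fragments are poisonous. Seeing the same thing after degrading Rec8 would make that explanation unlikely.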